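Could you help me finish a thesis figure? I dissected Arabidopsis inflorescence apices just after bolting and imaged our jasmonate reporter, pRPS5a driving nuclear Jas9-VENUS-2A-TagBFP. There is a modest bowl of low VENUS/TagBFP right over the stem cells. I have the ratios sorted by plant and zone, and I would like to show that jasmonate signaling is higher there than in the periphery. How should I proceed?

Testing those zones directly could credit jasmonate with a bowl that this reporter design produces even without a degron.

First grow a matching line lacking Jas9, confirm its meristem expression, and image it alongside your sensor with identical settings. Put its ratio map in your figure. For every plant, divide the central ratio by the peripheral ratio. Then divide your sensor average by the control average, bootstrapping plants from both lines. Claim elevated signaling only if the result is clearly under one. Until then, describe the dip and leave its meaning open.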